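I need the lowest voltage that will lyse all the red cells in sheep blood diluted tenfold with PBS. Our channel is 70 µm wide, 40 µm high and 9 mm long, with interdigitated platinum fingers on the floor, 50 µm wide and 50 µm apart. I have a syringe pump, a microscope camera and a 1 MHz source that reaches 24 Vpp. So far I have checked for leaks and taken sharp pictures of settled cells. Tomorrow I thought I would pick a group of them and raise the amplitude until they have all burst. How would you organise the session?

Keep the pump running for every measurement, and judge lysis by comparing the outlet with the inlet. In PBS at 1 MHz, negative dielectrophoresis will push your settled cells away from the finger edges and onto the centres, where the field is weak. They can survive there at voltages that destroy cells carried across successive edges. Your ramp could therefore read too high or never reach an endpoint, and waiting longer invites thermal lysis.

1. Convert flow rate Q to mean speed using u = Q/(width × height). Begin at 15 µL/hr, which gives about 1.5 mm/s. The transit time, length/u, is then 6 seconds.
2. Fill the chip and pump for 10 seconds or more, until the stream is steady. Verify that intact cells exit while the source is off.
3. Apply 24 Vpp without interrupting the flow. Record both ends, ideally where the channel widens and cells slow down.
4. Allow several transit times for slow cells near the walls to clear.
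5. Call lysis complete if moving cells or their streaks disappear at the outlet while still arriving at the inlet. Disregard previously stuck cells, and inspect the fingers to exclude a growing pile.
6. Cut the power, make sure cells reappear downstream, and allow the chip to cool.
7. Repeat about 1 V lower each time until survivors get through. The last setting that cleared the outlet is the threshold for that speed.
8. Run the series again at other rates, such as 30 and 60 µL/hr. Expect faster flow to need more voltage, and eventually more than you have.

Measure outlet temperature throughout. Red cells deform near 50 °C and rupture near 55 °C, which a chip like this can reach within a minute, so use brief runs and reject any nearing 50 °C.

Video can miss rare survivors, so count cells in the effluent at your chosen setting. Report every threshold with its speed and the chip's dimensions.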